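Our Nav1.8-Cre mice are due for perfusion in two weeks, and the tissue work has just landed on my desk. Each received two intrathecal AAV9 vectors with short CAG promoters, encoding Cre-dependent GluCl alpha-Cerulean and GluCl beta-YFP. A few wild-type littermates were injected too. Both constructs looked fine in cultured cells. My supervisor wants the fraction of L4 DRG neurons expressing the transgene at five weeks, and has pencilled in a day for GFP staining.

I should change that plan now. Brightness in culture does not guarantee enough channel protein in a ganglion, and antibody counts could be low and sensitive to my threshold. RNAscope avoids depending on protein abundance, so I will order the kit, control probes and an eGFP probe, checking that it matches both tags.

I will cut fixed cryosections under RNase-free conditions, apply peroxide and protease, and hybridise for two hours at 40°C. Then I will amplify, develop with Fast Red and costain for neurons. The positive-control probe will check RNA quality.

With imaging settings fixed, my threshold is the mean plus two standard deviations of neuronal intensity in matching negative-probe sections. I will divide positives by total neurons, scoring at least 300 per mouse. The injected wild types will reveal leak. I will also check that positives are small to medium in size, and probe the cord for spread.

The answer describes mRNA for either subunit, without proving functional channels. Evidence against staining is only qualitative, so I can try anti-GFP on neighbouring sections and compare.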